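Anyone sorting the outer cell layer from larval zebrafish hearts would assume that cells showing a heart-muscle label are contaminants. However, some true outer cells on the ventricle show that label weakly, for unknown reasons. Discarding them depletes one region of the heart.

Someone growing single mammary cells in gel would similarly assume that a well without a visible organoid held no progenitor. Replating those wells reveals progenitors whose clones were too small to see. In both cases, a rule modelled on obvious positives removes a particular kind of real one.

Exercise

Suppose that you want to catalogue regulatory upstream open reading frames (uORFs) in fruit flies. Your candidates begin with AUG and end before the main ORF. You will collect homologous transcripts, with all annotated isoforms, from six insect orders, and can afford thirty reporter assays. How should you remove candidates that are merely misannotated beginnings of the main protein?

Solution

The obvious rule disqualifies a candidate for showing a trait associated with impostors, and so also removes any true cases sharing it. Fusion to the main ORF in distant species corresponds to the muscle label, and unassayed rejects correspond to the wells never replated. Regulators that also occur in fused splice variants would be undercounted.

In plants, a genuine regulatory uORF can be fused in about a quarter of homologous transcripts across distant lineages. Widespread minority fusion therefore cannot prove misannotation, although its extent in insects needs checking.

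For each candidate with at least ten homologous transcripts, divide fused transcripts by fused plus separate ones. Score established insect regulators first, and choose a cutoff that keeps them. The plant value, 0.3, retains the known plant families but is only provisional here. Record candidates just beneath your cutoff as unresolved, and reserve some of the thirty assays for them.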